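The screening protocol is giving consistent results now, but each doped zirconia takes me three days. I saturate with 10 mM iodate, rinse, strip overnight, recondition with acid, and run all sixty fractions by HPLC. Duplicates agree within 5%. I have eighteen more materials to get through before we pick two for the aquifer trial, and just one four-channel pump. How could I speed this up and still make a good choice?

Screen all eighteen in parallel batch tubes and save the pump for the best four. Try 50 mg in 25 mL of aquifer water, shaken overnight in duplicate, with iodate near the expected field level, since saturation at 10 mM can favour materials that perform poorly at trace concentrations. It also leaves iodate that resists stripping, which largely disappears with more dilute feed containing sulfate, so don't reject materials on your existing recoveries. Trace levels may behave differently, so measure release there. Check the final pH, and use less solid if everything removes nearly all the iodate.

Strip each once, recondition with acid and reload, giving three measurements per tube: uptake, release and second uptake. Include a blank and two materials you've already characterised to check the ranking.

Then run the four finalists together on columns with aquifer water, cycling at least twice since first recoveries can run low. Pool the rinse and strip fractions by stage, keeping individual fractions only around breakthrough, and check for dopant leaching before choosing. That should take about two weeks.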